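A mildly uncoordinated mouse can drag itself along a balance beam about as fast as a healthy mouse walks it. The stopwatch misses the deficit, which appears when walking and crawling are scored separately. A measure of the end result can stay normal after the usual means of reaching it has failed.

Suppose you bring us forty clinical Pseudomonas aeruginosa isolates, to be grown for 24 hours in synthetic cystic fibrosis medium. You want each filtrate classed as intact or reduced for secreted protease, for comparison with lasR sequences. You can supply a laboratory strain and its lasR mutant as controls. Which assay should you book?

Your samples are mixtures of enzymes with overlapping abilities, and wherever several agents can produce one signal, losing some may barely change it. Digestion of dyed hide powder, the customary "total protease" test, is your stopwatch. Proteases outside LasR control may supply the crawl, although that explanation is untested. Deficient isolates would then be filed as intact.

Hide powder can indeed miss clinical lasR mutants, even when it separates a laboratory pair, so book casein and elastin assays together. Dilute filtrates to a common harvest OD600 equivalent. Put 30 µL on a 6 mm disk on skim milk agar and measure clearing after 16 hours at 37°C, then test the same filtrate with Elastin-Congo Red. Call an isolate reduced when both activities are low and intact when both are retained, and repeat any split result.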